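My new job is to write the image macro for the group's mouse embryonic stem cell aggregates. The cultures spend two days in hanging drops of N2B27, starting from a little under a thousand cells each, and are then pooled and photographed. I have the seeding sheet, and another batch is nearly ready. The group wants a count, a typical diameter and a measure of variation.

What should count as an object? With this medium in drops, I should expect multiple aggregates, large and small, from each one. Tuning my size filter until objects equal drops would therefore erase real aggregates and manufacture uniformity. Settings from round-bottomed wells or serum/LIF drops would mislead me too, as those give single aggregates. The evidence is slight, so I'll image about ten drops before pooling and see. I'll put the cutoff below the smallest true aggregate, check totals against drops × mean count per drop × recovery, and export every diameter.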